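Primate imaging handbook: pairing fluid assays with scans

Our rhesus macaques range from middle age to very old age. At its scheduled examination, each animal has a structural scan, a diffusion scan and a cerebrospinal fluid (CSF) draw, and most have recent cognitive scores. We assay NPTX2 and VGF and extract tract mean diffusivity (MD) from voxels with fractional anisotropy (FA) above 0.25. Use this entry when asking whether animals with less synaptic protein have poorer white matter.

1. Segment the ventricles and intracranial cavity, and inspect the outlines. An animal with large ventricles may have both diluted proteins and extra CSF in its tract voxels. CSF has about four times the diffusivity of white matter, so low protein and high MD can coincide without any synaptic link. Our FA cutoff does not rule this out, and neither does covarying white matter volume.

2. Regress total ventricular volume on intracranial volume and save the standardized residual as V. This distinguishes enlarged ventricles from a large head.

3. Graph V against both proteins and each tract's MD. Protein falling while MD rises is the pattern that would mimic our hypothesis.

4. Fit MD ~ protein + age + sex, with any other planned covariates, then refit with V. This comparison matters most. Keep the same animals so that a change in sample cannot explain the difference. Run every protein and tract separately, because a stable NPTX2 slope does not vouch for VGF.

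5. Record both slopes, their confidence intervals and the attenuation, 1 − (slope with V / slope without V). In a small colony, an extra covariate can remove significance while barely moving the estimate.

6. Rerun without cognitively impaired animals, since a few may carry the whole relationship.

7. Match the conclusion to the result. Call a stable association independent of ventricular size, and a much weaker one inseparable from ventricular enlargement. Avoid calling it an artifact, because real degeneration also enlarges ventricles. Without usable volumes, list dilution and partial volume as untested.

8. Follow up slopes that shrink. Eroding the tract masks, or modeling free water if the scan is multi-shell, probes contamination. Normalizing to a reference protein probes dilution. The rationale comes from limited human evidence, so these checks and the graphs in step 3 are how we judge whether it applies to our macaques.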